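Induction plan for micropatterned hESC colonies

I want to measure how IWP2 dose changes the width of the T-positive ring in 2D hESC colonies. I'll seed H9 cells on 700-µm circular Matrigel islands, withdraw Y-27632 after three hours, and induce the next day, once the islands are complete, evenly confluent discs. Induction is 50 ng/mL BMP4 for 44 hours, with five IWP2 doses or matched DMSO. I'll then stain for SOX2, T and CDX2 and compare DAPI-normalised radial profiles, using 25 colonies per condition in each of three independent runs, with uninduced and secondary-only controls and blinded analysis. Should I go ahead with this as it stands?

The first thing to settle is whether IWP2 can act on the ring in this setup. It blocks Porcupine, and therefore secretion of the cells' own Wnt ligands. That would be a poor choice if you were inducing with Wnt3a or CHIR, which bypass it. With BMP4, however, T expression depends on endogenous Wnt and then Nodal, so you are titrating the relevant step. A ring that fades or disappears at the top doses would be an informative end of the curve.

Geometry and timing could matter, because small colonies lose their central fate and patchy ones respond to BMP4 away from the edge. Your 700 µm islands are large enough to hold a SOX2 centre, a T ring and a CDX2 rim, and 50 ng/mL for 44 hours gives those territories time to form. Waiting for complete, evenly confluent discs supports the edge-restricted response. Lingering ROCK inhibition could disturb epithelial organisation, but withdrawal after three hours leaves overnight recovery before induction.

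On the measurement side, cells tend to pile up around the T domain, so raw intensity could confuse thickness with expression. DAPI normalisation addresses that, and full radial profiles let you see whether the band narrows, moves or merely dims. SOX2 and CDX2 show which neighbour takes over its territory, while the uninduced and secondary-only controls establish what absent signal looks like.

Finally, colonies sharing a well also share medium and seeding history, so 25 of them alone would say little about reproducibility. Your three independent runs provide that replication, each with matched DMSO for comparison, and blinding protects the judgement of ring boundaries.

Yes, go ahead as it stands. I'm confident the design can answer your question, and I think the likeliest result is a T ring that weakens and narrows as IWP2 rises, with the CDX2 rim largely preserved.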